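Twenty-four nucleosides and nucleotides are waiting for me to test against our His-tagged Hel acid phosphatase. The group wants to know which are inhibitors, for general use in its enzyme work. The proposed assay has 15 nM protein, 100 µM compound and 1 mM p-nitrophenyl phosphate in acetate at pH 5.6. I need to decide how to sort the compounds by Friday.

I cannot reject anything on acetate results alone. Cyclic AMP stimulates Hel at pH 5.6 and inhibits it at pH 8, tagged or untagged, so this plan would miss a known inhibitor.

I will add a Tris series at pH 8, running it longer if necessary. Timed samples will be stopped in NaOH and read at 405 nm. After blank subtraction, I will compare each rate with its own buffer's ligand-free control. Whatever reproducibly inhibits in either series stays on my list, to be confirmed in the group's working buffer and pH.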